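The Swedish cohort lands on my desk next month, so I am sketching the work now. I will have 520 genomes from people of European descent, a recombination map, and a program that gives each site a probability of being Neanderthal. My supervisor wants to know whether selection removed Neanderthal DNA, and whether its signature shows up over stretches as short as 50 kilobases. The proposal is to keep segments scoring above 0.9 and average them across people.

The natural first move is to correlate that average with recombination in 50-kilobase windows, since widespread selection against Neanderthal DNA makes the correlation positive. But in Europeans, maps from different ancestry programs agree only weakly at tens to hundreds of kilobases, although they agree well above several megabases. Some turn negative against recombination at the finest scales, probably because the longer segments in regions of low recombination are easier to detect. Small windows would blend that fine detail with the broad signal.

The biggest thing I lack is a second program, so my list starts there.

1. I will run another program on the same 520 people. From each, I will build one frequency map from mean probabilities and one from segments passing the cutoff. Comparing those two versions is cheap and can reveal trouble, but it cannot clear a program.
2. I will interpolate ancestry and recombination onto a 1-kilobase grid, logging recombination rates if they vary widely.
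3. I will apply the maximal overlap Haar wavelet transform to each chromosome. It slides along, contrasting adjacent blocks at successively doubled widths, and so gives a set of coefficients for each scale.
4. At each scale, I will correlate the maps' coefficients with one another and with those for recombination. I will weight chromosomes by length and get error bars by dropping each in turn.

A scale passes if the programs agree and the relationship with recombination holds in every map, though they could still share a bias.

If a fine scale comes out negative, I will simulate admixed genomes without selection, using our recombination map, and run both programs on them. A negative correlation in the calls but not in the true ancestry demonstrates bias, and I won't call ours selection. If none appears, selection stays a candidate.

Should 50 kilobases fail, my first resort will be to confine our claims to the scales that pass. I'll install the second program before making any plots.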